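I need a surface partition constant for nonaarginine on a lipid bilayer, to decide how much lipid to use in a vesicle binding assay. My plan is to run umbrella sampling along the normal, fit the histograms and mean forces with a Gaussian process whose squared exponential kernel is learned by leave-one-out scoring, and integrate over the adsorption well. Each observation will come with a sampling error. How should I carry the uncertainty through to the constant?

Your constant depends exponentially on the profile, so the fit matters most. Fixing diagonal noise at those sampling errors while learning the kernel collapses the length scale in this system. Expect around sixfold greater profile error, which propagating uncertainty cannot repair.

1. Make the histogram noise and the mean-force noise two free parameters alongside length scale and amplitude. Begin with broad normal priors on their logarithms, extending well above the sampling errors.
2. Marginalize the window offsets, add the log priors to the leave-one-out score, and sample all four parameters with four No-U-Turn chains.
3. Check convergence, and make sure the length scale has one mode that is not far below the window spacing.
4. For each parameter draw, generate a whole curve G(z) from its conditional mean and covariance, and zero it in bulk water.
5. Calculate Kₛ = ∫[exp(−G(z)/RT) − 1] dz over the adsorption region for every curve. This gives the surface excess per unit bulk concentration.

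Report the median and central 95% interval. Because the profile's error bars tend to be too small, choose lipid concentrations that cover somewhat more than that interval implies.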